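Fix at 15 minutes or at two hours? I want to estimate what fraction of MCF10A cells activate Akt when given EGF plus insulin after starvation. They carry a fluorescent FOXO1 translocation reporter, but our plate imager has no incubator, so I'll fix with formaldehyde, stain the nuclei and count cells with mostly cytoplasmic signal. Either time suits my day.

Your count treats a visible consequence as proof of one particular cause. Just after a stimulus with many targets, several causes may produce the same picture, and a snapshot cannot separate them.

At 15 minutes, reporter leaves the nucleus partly through Akt and partly through something that Akt inhibitors don't stop, probably other kinases. Cells with little Akt activity could cross your threshold and inflate the fraction.

Choose two hours. In starved MCF10A given this combination, the readout isn't specific to Akt until roughly an hour has passed. Confirm the timing on a pilot plate, fixing at 0, 15, 60, 90 and 120 minutes after pretreatment with vehicle or with each of two Akt inhibitors, such as MK2206 and ipatasertib. The inhibited wells should show early export that fades, and by two hours should resemble unstimulated wells while vehicle stays cytoplasmic. Your count will then describe cells with Akt active at two hours. If you need the 15-minute answer too, stain for phosphorylated Akt at that time, and keep the reporter for the later one.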